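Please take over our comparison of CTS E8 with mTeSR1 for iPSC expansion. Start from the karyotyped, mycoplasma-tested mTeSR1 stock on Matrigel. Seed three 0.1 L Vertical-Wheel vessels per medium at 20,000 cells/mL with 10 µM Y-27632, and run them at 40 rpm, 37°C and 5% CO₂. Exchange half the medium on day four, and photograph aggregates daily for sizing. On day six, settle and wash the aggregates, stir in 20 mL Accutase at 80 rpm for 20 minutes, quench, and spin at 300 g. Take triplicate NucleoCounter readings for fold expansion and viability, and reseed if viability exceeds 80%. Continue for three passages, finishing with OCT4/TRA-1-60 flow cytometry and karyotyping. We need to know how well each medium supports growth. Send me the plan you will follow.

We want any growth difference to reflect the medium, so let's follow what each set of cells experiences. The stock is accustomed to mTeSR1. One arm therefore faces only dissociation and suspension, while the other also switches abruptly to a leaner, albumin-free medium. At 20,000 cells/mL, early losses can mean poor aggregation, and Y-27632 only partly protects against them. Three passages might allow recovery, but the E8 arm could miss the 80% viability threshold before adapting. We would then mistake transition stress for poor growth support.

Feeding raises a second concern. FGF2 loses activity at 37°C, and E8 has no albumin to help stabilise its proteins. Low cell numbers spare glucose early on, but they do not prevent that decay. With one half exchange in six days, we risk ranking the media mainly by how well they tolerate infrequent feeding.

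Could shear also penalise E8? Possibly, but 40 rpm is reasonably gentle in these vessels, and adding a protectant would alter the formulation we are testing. But will both arms survive harvest equally? Stirring 20 mL of enzyme at 80 rpm is much harsher, and cells grown without albumin may tolerate it worse. Lysed cells escape counting, so viability could exceed 80% despite heavy losses. Triplicate readings repeat that bias, photographs precede it, and flow cytometry examines only survivors. We would mistake poor recovery for poor growth.

Feeding is shared, so it can stay, with conclusions limited to that schedule. We will make two additions. First, both arms get three static passages in their own medium. Second, before every harvest we will pellet a well-mixed 3 mL sample, digest it unstirred in 1 mL Accutase for 20 minutes at 37°C, triturate and count. Scaled to the culture volume, this measures growth, and harvested cells divided by that total gives recovery.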